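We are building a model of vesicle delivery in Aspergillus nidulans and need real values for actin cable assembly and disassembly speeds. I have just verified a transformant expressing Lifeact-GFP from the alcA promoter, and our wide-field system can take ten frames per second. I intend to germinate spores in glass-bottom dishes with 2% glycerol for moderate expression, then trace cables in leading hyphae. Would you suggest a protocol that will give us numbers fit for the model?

Replace the glycerol with 2% threonine plus 0.01% glucose. What counts as moderate expression for other fusions is too much for Lifeact, which stabilizes filaments, and you would feed your model an assembly speed roughly sixfold too low. Adding a little repressor to the inducer brings expression below that on glycerol and restores most of the turnover.

1. Prepare minimal medium with 2% threonine, and add glucose accurately from a stock to 0.005%, 0.01% or 0.02%.
2. Incubate your dishes overnight at 28°C. Standardize spore count, volume and timing, since the fungus consumes the glucose.
3. Image in the same medium, and adopt the weakest signal that still lets you follow cable ends.
4. Acquire 30–60 s at your ten frames per second. For cables that remain in focus, take the slope of length against time, fitting assembly and disassembly separately.
5. Look for normal tips, lengths of 2–5 µm and speeds around 0.4–0.6 µm/s. If you see sluggish meshes, raise the glucose slightly.

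This recipe rests on few measurements, and mild slowing may remain. Before fixing your parameters, check them against a separate alcA-driven GFP-tropomyosin strain grown in 2% glycerol.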